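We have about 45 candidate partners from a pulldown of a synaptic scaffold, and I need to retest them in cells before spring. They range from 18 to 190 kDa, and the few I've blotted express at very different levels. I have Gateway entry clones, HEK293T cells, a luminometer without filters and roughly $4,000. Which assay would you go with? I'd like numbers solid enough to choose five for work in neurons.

I'd use a LUMIER-style luminescent co-IP, with FLAG-tagged scaffold and NanoLuc-tagged candidates. It needs no filters, detects poor expressers and depends less on geometry than split luciferase, which matters across your size range. Cloning, capture reagents and substrate should fit your budget.

Transfect 96-well plates with about 50 ng scaffold and 1 to 20 ng candidate, topped up to 100 ng with carrier. Adjust DNA to bring inputs within roughly threefold, and keep tags clear of signal peptides and C-terminal PDZ-binding motifs. At 48 hours, lyse in 0.5% Triton with 150 mM NaCl and protease inhibitors. Read 10% as input, capture the rest on white anti-FLAG plates for two hours at 4°C, and wash four times. Pilot with a known partner, checking that the scaffold stays soluble.

Run duplicates in three independent transfections, pairing every candidate with a FLAG-GFP control. Calculate the fraction of input recovered, and look for at least threefold enrichment over GFP, with counts well above blanks. Retest the best ten at several doses with tags swapped, then choose five on reproducibility and neuronal expression, since recovery isn't affinity.

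Magnetic anti-FLAG beads are better if plate capture is too faint. If the scaffold is insoluble or known partners wash off, switch to live-cell NanoBiT and test several tag orientations.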